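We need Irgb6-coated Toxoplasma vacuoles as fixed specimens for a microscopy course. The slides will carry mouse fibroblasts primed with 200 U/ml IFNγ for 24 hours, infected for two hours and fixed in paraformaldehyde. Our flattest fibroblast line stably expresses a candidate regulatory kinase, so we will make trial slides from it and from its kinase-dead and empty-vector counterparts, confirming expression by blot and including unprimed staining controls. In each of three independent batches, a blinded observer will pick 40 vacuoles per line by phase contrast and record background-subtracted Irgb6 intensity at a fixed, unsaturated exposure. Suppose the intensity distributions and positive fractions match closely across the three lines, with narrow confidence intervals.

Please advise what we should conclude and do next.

Your three lines could match because the kinase has no effect on Irgb6 loading, or because a day in 200 U/ml IFNγ drives loading to a plateau that hides a modest effect. An unsaturated exposure excludes a ceiling in the camera, but not one on the vacuole, and a single two-hour time point could also miss a difference in how quickly the coat forms. That would matter for a claim about regulation. For a microscopy course, either explanation gives you equally useful specimens, and maximal coating would be welcome.

It would be more troublesome if the lines agreed because none was properly coated, as might happen with failed priming or a virulent parasite strain that resists Irgb6. Your measurements would expose that, since positive fractions would be low and primed cells would resemble the unprimed controls. Those controls would likewise reveal antibody sticking nonspecifically to parasites. Lost kinase expression could make the lines effectively identical, but the blot covers that, and choosing vacuoles blind by phase contrast prevents the observer from creating agreement by favouring bright rings. With narrow intervals across three independent batches, a difference large enough for students to notice seems unlikely.

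You can conclude that the kinase-expressing line shows comparable Irgb6 coating to its counterparts under these preparation conditions, leaving the kinase's regulatory role open. With clear rings on the primed trial slides, go ahead and make the course set from that flattest line, using the same priming, infection and fixation.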